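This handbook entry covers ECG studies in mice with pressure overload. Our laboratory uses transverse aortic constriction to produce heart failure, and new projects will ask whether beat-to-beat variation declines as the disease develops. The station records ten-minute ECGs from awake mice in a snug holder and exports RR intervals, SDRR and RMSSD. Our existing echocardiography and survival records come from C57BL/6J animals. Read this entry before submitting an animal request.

1. Choose the strain by the variability it shows in our holder. Reordering C57BL/6J is convenient, but its restrained values are so low that disease may have little left to remove. Infarction barely shifts them, whereas C57BL/6 × 129 F1 hybrids start three- to fourfold higher and can decline by about 60–80%.

2. Run a pilot with B6129SF1/J and a few C57BL/6J mice, using both sexes at three to six months. Apply the planned acclimatisation, record for ten minutes, and require a severalfold advantage before adopting the hybrid. Reports from different labs conflict even for infarction, and applying the idea to constriction is an extrapolation.

3. Test whether the advantage is autonomic. Take a recording, inject atropine at 0.5 mg/kg with propranolol at 1 mg/kg intraperitoneally, and repeat it ten minutes later. Look for the strain difference to vanish, because RMSSD drops in both backgrounds and that drop alone cannot guide the choice.

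4. Confirm by echocardiography that constriction produces the intended disease in hybrids. A background suited to measuring variability may be less suited to studying remodelling.

5. Calculate numbers from the pilot's scatter and a conservative effect, since pressure overload may lower variability less than infarction does.

6. Add animals to cover deaths. Any infarction arm should expect to lose about half its hybrids, which means requesting 2.5 males or two females per survivor. Establish losses from constriction separately, because neither those ratios nor our C57BL/6J records can be assumed to apply.

7. Record operated and sham mice together on days 3, 7, 14 and 28, extending the series if disease develops slowly. Leave out the first postoperative day, which reflects the operation and buprenorphine.

8. Report SDRR and RMSSD even when heart rate is unchanged, since a shift in intrinsic rate can conceal a shift in autonomic drive.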